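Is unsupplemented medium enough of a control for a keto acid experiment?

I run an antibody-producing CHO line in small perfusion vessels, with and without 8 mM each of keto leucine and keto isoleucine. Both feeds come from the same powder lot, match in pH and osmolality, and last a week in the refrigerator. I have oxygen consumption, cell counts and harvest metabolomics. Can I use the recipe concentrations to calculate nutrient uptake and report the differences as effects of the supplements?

Measure riboflavin in both finished feeds first. Keto isoleucine can lower it with no cells present, and keto leucine reportedly speeds its breakdown too. Near 10 mM keto isoleucine, more than half might disappear, though that is a poorly replicated, semi-quantitative estimate and no basis for a correction factor. Normal thiamine would not reassure me, because it forms adducts in warm medium without being noticeably depleted.

Using the recipe assigns any missing riboflavin to your cells. And since respiration needs cofactors made from riboflavin, a shortage could pass for a supplement effect in your oxygen data.

Assay each feed by standard addition, which accounts for ion suppression, on mixing day and through the week. Then use q = D × (Cin − Cout)/Xv, with perfusion rate D, viable cell density Xv and that vessel's measured inlet and outlet concentrations. Deduct chemical loss inside the vessel, estimated from a cell-free incubation.

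If the feeds differ beyond assay variability, rerun with riboflavin restored, confirm the level by assay, and see whether the response persists. If they match throughout use, no remedy is needed.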